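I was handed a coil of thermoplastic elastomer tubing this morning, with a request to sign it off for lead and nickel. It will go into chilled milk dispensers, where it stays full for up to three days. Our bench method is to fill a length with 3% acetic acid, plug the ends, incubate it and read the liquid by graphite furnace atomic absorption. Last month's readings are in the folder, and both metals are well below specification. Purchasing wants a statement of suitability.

Milk is what catches my eye, because everything in this folder was measured in acid. An elastomer can give up far more lead or nickel to 50% ethanol, the dairy simulant. For lead the gap can exceed a hundredfold, so our margin settles nothing. Filling the tubing and using a furnace won't change that.

I need replicate lengths filled with 50% ethanol and others with 3% acetic acid, since acid still wins for some formulations. Three days of service means ten days at 40 °C. I can't stop at 24 hours, as lead may only appear later.

Each liquid gets its own incubated blanks and quantification limits. I'll acidify the extracts, drive off the ethanol, restore the volume and check spike recovery on the furnace. Then I'll compare the higher lead value and the higher nickel value with their limits.

How closely ethanol mimics milk is unsettled, so a failure should be confirmed in milk before we reject the supplier. For today, I'll tell purchasing that dairy use is untested.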